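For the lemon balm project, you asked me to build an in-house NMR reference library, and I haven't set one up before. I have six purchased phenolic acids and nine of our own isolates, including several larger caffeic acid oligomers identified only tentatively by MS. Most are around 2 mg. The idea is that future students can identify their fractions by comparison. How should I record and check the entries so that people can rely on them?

Record everything under one set of conditions, and give each entry an explicit confidence level, so that a tentative name never becomes accepted just because it is in the library.

I'd use 2 mg in 0.55 mL methanol-d4 at 298 K, referenced to 3.31 and 49.0 ppm, because samples are easy to recover. DMSO-d6 is better if solubility is poor or the group already uses it for fractions. Collect a proton spectrum (64 scans) and edited HSQC for everything, adding COSY and HMBC for the isolates. Start with the purchased compounds, ideally including rosmarinic acid, to test your procedure against published data.

Each entry should contain:

- A permanent code, source, batch, notebook reference, operator and date.
- The solvent, concentration, temperature, field and purification history, since residual acid and salt form can move signals.
- Raw data, an annotated PDF and a shift list with couplings, marking impurities and uncertain assignments.
- LC-MS data from the same batch, including retention time, method and estimated purity.

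Three confidence levels are enough:

- Confirmed means a checked authentic standard, a direct match to one, or a complete independent assignment.
- Probable means a good match to cited NMR data in the same solvent, with some evidence missing.
- Tentative means MS or partial NMR only. File these under their codes, with candidate names in the notes.

Your oligomers stay tentative until NMR establishes the linkages, because isomers can give almost identical mass spectra. Allow an overnight run for each. Even unnamed, they let students recognise the same compound again.

Before deciding their ring substitution, check the proton count against the formula, allowing for OH and COOH. If you use DMSO-d6, individual aromatic or oxygenated CH signals can broaden out of sight. For a short count in that solvent, add a few microlitres of D2O and recount, then try HSQC and HMBC near 328 K if needed. File these beside the standard spectra with their conditions.

Have a second person check the assignments, then ask a labmate to identify a blinded sample using only the library. Agreement within roughly 0.05 ppm for proton and 0.5 ppm for carbon, with matching couplings, is a useful screen, followed by LC co-injection for close isomers.

Keep a read-only master copy with a spreadsheet index on backed-up storage. Recover the samples promptly and store them dry and dark at −20 °C for those future comparisons.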